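A definition drawn from typical cases can erase the unusual ones. When microbiologists track Listeria innocua in food factories, they may require DNA fingerprints from two enzymes. Certain long-term residents give only one, possibly because their DNA is chemically protected. Excluding them makes contamination look short-lived: the losses fall on one class and bend the conclusion.

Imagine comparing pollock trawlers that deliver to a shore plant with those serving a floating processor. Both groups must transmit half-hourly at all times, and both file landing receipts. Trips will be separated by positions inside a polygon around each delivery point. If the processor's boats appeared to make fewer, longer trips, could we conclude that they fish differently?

A position at the delivery point is our second fingerprint, and silent deliveries are the excluded residents. Each one missed fuses two trips, so more silence at the processor could produce the whole difference. Mandatory reporting is no protection: roughly one trip in eight can lack a port record at one end.

Flagging gaps would leave the comparison undecided. Give the plant and the processor their own zones and thresholds. Infer a delivery when a boat goes quiet approaching, resurfaces leaving, and had time to steam there, stop and return. Match it to a receipt, time both boundaries by travel to the berth, and only then compare the groups.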